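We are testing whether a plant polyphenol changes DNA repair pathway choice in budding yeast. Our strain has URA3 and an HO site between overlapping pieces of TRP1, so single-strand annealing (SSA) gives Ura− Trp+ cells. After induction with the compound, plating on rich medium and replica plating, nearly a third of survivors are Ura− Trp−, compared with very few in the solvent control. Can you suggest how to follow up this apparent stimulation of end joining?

Treat the Ura− Trp− colonies as unassigned for now. Growth without tryptophan requires timely TRP1 expression, so successful SSA could score negative. Support for this comes from limited fission yeast work, which makes your own check essential.

Recover about 20 double negatives per condition from rich medium and sequence across the reporter. Add the share with rebuilt TRP1, multiplied by the double-negative count, to your SSA total. Only an actual end-joining junction supports your interpretation. Also compare qPCR time courses of cutting and rebuilt TRP1, with and without compound, to see whether treatment merely delays SSA.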